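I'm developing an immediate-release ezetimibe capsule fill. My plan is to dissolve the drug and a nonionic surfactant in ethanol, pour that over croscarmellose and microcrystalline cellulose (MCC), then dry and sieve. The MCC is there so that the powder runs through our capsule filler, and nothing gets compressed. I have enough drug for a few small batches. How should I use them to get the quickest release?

Most people would try more surfactant, but that won't help. Dried with MCC, this formulation releases more slowly than a dry blend, despite good solubility and low crystallinity.

Change the order instead. Mix the solution into croscarmellose alone, dry, sieve, and then blend in the MCC. That doubles early release over your planned route.

Labs working on different drugs get different rankings, sometimes favouring drying with MCC, so spend your batches on both routes and a dry blend. Compare triplicate dissolution at 10 and 45 minutes, and add MCC last unless something simpler keeps pace.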